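How can a convincing result point to the wrong cause? Take researchers relating an MRI signal to how disordered the brain's nerve fibres are. Disordered regions usually have less myelin too, which also changes the signal. Leave myelin out of the regression, and the analysis can confidently choose the wrong tissue explanation.

Or take two lung cell lines given the same nanoparticle dose per area. One passes particles more slowly at first. But it also lies beneath a deeper film of liquid, and possibly the delay arises there, before the cells have done anything.

Each time, the things compared differ in an extra way that can feed into the measurement.

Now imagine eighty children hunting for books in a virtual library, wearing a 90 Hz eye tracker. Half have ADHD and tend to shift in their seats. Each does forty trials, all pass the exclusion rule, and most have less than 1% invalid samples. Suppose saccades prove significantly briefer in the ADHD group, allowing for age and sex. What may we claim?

Look for the extra difference. Where we had myelin and liquid depth, we may now have lost samples. One percent sounds trivial, but saccades fill little of a recording, and each gets about five samples. Gaps falling there probably cut them short. We might announce a feature of ADHD when we've measured how well the headset follows a moving child.

So even among accepted recordings, unequal loss can undermine this result. Refit with each child's percent invalid samples as a continuous covariate, and show both estimates with confidence intervals. You'll object that ADHD causes the loss. It may, but a path running through the tracker's failures is still measurement error. If the groups overlap in loss and the difference holds, claim that it's robust to loss. Otherwise, say that you can't separate it from tracking quality.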